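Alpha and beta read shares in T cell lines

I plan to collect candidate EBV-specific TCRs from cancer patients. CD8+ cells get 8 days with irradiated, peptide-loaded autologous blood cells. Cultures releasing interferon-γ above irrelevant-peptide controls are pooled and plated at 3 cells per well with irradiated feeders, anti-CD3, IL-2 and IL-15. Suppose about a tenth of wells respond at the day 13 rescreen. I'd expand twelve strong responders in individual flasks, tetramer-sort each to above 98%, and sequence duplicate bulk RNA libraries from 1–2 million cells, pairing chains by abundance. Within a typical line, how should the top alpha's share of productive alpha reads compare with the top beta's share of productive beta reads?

In a typical line the two shares should be similar and both high, roughly 90% or more of their respective productive reads.

Plating three cells per well might suggest mixed lines, but if only a tenth of wells respond, Poisson statistics imply that about 95% of those had just one responding founder that grew. The tetramer sort then removes nearly all descendants of its unrelated companions. Most of your twelve lines should therefore be effectively clonal, with one dominant alpha and one dominant beta that you can pair directly. Differences in overall alpha and beta expression cancel, because each share is calculated within its own chain.

Allelic exclusion is looser for alpha, so expect a minority, perhaps two to four lines, to carry two productive alpha transcripts. There the top alpha's share will be lower, roughly 50–90%, while beta stays near 100%. Your duplicate libraries should show the same split, and for those lines you can express each alpha with the beta to see which pair binds the tetramer.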